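A hasty reader takes a skin scraping with no whole mites, eggs or pellets to hold no evidence of scabies. It may contain severed legs and split shells, all passed over as dirt. Looking longer with the same criteria won't help, because a search tuned to intact objects can exclude their remains.

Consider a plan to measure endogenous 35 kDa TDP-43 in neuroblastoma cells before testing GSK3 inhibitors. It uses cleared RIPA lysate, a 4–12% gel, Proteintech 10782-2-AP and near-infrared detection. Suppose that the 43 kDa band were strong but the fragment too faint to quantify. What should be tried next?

This again asks a detector of whole objects to find pieces, which may be present without registering. The antibody is the slide reader, and the fragment is the split shell. This polyclonal can miss the basal fragment despite an overlapping immunogen, although here the reason is unknown. Concluding that there is no cleavage would forfeit a drug response that can exceed a 50% fall.

Longer exposure also raises background, so change the antibody first. Probe a fresh PVDF blot with Abcam ab57105 at 1:1,000, overnight at 4°C, followed by an anti-mouse secondary. As results are inconsistent across laboratories, run the polyclonal on duplicate lanes. Accept a 35 kDa band if knockdown weakens it and it is strong enough to measure after falling by more than half.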